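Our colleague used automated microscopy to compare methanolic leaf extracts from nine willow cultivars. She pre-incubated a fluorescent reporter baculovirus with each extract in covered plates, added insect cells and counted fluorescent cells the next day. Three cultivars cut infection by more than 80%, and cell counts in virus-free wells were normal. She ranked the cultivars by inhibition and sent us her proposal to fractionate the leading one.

Alcoholic leaf extracts met an enveloped virus before it reached the cells, and that combination points to pheophorbide A. This common chlorophyll breakdown product can act at tens of nanograms per milliliter, even with dark incubation. Counting infected cells offers no escape, because the pigment really does reduce infectivity. Her leading cultivar may simply contain the most.

She should measure it in all nine extracts by HPLC at 650 nm against a standard. She should then run the pure compound through the same imaging assay three independent times, sampling the steep region closely, and fit fractional inhibition as P(c) = c^h / (EC50^h + c^h), with slope h. Extract dose multiplied by pigment mass fraction gives c.

The proposal should rank strong inhibitors by observed inhibition minus P(c), counting only differences beyond the uncertainty in both. Predictions near complete inhibition call for further dilution. Rejecting every pigment-containing cultivar would probably discard the useful ones too.

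Evidence across laboratories is inconsistent, so she must check the pigment's potency against baculovirus herself. Any surplus is unexplained activity and need not be a new compound.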